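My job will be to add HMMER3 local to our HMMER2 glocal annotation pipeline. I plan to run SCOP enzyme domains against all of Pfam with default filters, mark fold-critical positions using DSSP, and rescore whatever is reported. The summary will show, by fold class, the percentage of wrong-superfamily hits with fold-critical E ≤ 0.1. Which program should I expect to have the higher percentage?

I should think about the denominators. Each tool decides what enters its own list, and then I judge both lists by one standard. Wherever candidates have been picked for scoring well, even the wrong ones tend to do well on a related measure. A choosier first stage can leave fewer errors, but more persuasive ones.

HMMER3 is the choosier stage here, reporting prefiltered fragments, whereas HMMER2 also lists many poor full-length alignments. Against that, rescoring frees glocal hits from penalties for forced loop alignments, which tempts me to bet on HMMER2. Argument alone won't decide it. In practice HMMER3 comes out higher, at around 80% against 50%, and selection is probably only part of the reason. I mustn't read that as worse overall accuracy, since HMMER2 can report about three times as many negatives and so pass more in total.

What it does mean is that 0.1 is too loose for either, and that HMMER3 needs its own cutoff, some 100 to 1,000 times stricter. I'll map each superfamily to all its models, collect the hits outside them, and tabulate the passing fraction and count for each program across cutoffs. For 10% passing, I expect about 3.5e-4 for HMMER2 and 1e-6 for HMMER3. Those values haven't been widely tested, so the pipeline will get the ones I measure, once I've checked them on held-out superfamilies.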